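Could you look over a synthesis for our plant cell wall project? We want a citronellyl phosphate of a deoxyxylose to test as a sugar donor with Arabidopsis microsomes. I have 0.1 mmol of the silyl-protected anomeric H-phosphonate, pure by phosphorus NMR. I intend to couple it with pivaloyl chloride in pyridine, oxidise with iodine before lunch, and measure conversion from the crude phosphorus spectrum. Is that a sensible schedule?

A quick reading could mistake loss of starting material for formation of your donor. With such a reactive sugar, pyridine may replace the activated anomeric phosphorus group, and the resulting N-glycosyl pyridinium salt is invisible to ³¹P NMR.

Work entirely in 2,6-lutidine, which is too crowded to attack carbon readily, and set aside two days. Stir the vacuum-dried salt with 0.5 mmol of citronellol in 1 mL of dry lutidine for ten minutes, then drip in 0.25 mmol of pivaloyl chloride. Track the coupling by phosphorus NMR, expecting roughly 22 hours at room temperature. When it finishes, oxidise for an hour at 0 °C with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Quench with thiosulfate in triethylammonium bicarbonate, extract with chloroform and purify on silica with triethylamine in the eluent.

Plan on roughly 25–45%, although applying this to your sugar is an extrapolation from an azidoarabinose. Verify the linkage by finding both a phosphorus resonance near −2 ppm and phosphorus coupling to the anomeric proton, around 6–7.5 Hz.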